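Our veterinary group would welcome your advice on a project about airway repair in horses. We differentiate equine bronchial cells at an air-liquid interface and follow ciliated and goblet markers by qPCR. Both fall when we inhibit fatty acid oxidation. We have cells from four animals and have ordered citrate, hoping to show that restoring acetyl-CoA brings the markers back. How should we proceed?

First find out whether citrate alone lowers your markers. At 5 mM, citrate or acetate can halt airway differentiation despite pH adjustment, possibly by restraining fatty acid oxidation. That would conceal a rescue even if acetyl-CoA were restored. The evidence is narrow and may not extend to horses.

For each animal, take a day 0 sample and run vehicle (V), inhibitor (I), citrate (S), and both (B) at matched pH and sodium. On mean log expression, compare recovery, (B − I)/(V − I), with its approximate limit, (S − I)/(V − I). A limit near zero leaves your question unanswered. Seek a harmless lower dose and repeat before buying metabolite assays.

Meanwhile, leave oxidation intact in other wells, separately inhibit SLC25A1 and ATP citrate lyase from airlift, and count mature cells. Cutting cytosolic acetyl-CoA this way can reduce ciliation, although laboratories report mixed outcomes. Accept no effect only after verifying depletion through histone acetylation and trying knockdown or BMS-303141. Healthy cultures that differentiate poorly would fit a cytosolic shortage.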